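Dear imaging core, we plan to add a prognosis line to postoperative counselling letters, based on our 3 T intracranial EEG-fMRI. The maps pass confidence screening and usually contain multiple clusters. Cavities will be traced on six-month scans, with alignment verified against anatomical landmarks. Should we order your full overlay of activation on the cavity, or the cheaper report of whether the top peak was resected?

Most people would worry about brain shift, but your late scans and verified alignment deal with that.

My concern is that a yes-or-no report puts different circumstances under the same "no". A risk concentrated in one subset then gets spread over everybody. In mouse decision experiments, mixing disengaged with engaged trials can even suggest that animals repeat errors, when engaged animals tend to change sides.

Your "no" would include people whose surgery removed a weaker cluster. They often fare well, possibly because signal dropout around contacts scrambles the ranking of clusters. Their letters would be too gloomy, while those for people with nothing removed would be too mild.

Order the overlay. A spared peak should be described as suggesting poor outcome only if no significant cluster was resected. Where the peak remains but some activation was removed, write "indeterminate", however distant the peak. Experience elsewhere is mixed, so check these groups separately in your past patients, with at least a year's follow-up, before sending any letters.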